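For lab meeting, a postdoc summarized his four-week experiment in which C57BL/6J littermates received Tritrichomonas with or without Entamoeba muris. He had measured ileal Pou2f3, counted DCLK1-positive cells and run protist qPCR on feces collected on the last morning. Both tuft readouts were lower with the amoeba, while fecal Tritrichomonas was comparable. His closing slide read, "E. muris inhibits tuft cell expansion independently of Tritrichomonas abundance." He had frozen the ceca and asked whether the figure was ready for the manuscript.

The slide would wrongly rule out the leading explanation, which is that the co-infected mice hold less Tritrichomonas. A cecal decline can leave fecal copies unchanged, and it is the cecal measurement that correlates with ileal tuft markers. For now, he can claim only a weaker tuft response despite similar shedding, with reduced cecal burden untested.

He should recover about 150 mg of contents from each frozen cecum and extract DNA, with bead-beating on either side of a five-minute incubation at 95°C. Ribosomal DNA qPCR against an amplicon dilution series will give copies for each mouse. He should then graph Pou2f3 against those values and model expression using cecal burden, group and sex.

If the co-infected animals occupy the low end of the same line, the slide should say that their weaker response was associated with lower cecal burden. That would still not exclude suppression. If they fall below the line at equivalent burdens, another mechanism deserves testing. Ileal qPCR is too inconsistent to replace this work, and high cecal succinate would not rescue his claim.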